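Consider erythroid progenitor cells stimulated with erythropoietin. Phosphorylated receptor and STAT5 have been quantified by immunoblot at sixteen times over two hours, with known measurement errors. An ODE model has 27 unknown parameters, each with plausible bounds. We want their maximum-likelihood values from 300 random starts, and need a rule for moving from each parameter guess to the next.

Each measurement equals a simulated output plus Gaussian noise. With standardized residuals r and Jacobian J, the objective ½‖r‖² has gradient g = Jᵀr and Hessian JᵀJ + Σrᵢ∇²rᵢ. Gauss-Newton retains only B = JᵀJ. Along poorly determined directions, the discarded term can dominate.

A step p therefore carries a prediction error of roughly ½pᵀ(Σrᵢ∇²rᵢ)p. Minimizing over the entire trust region pursues every apparent gain, including spurious ones. This probably explains why exact solutions usually produce fewer successful starts per gradient evaluation, even with free linear algebra.

We therefore allow just two directions. To accommodate bounds, let v contain the distances to those lying downhill, and define D = diag(√v), ĝ = Dg and H = DBD + diag(|g|). Take Q as an orthonormal basis for ĝ and the pseudoinverse Newton direction −H⁺ĝ. Substituting p = DQq leaves the problem

minimize ĝᵀQq + ½qᵀQᵀHQq subject to ‖q‖ ≤ Δ,

where Δ is the trust radius. At bound crossings, choose the best predicted decrease among truncation, reflection and a constrained gradient step.

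This argument proves no advantage, and practical findings vary. Run both solvers from matching starts, comparing successes (within two objective units of the overall best) and successes per gradient evaluation.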